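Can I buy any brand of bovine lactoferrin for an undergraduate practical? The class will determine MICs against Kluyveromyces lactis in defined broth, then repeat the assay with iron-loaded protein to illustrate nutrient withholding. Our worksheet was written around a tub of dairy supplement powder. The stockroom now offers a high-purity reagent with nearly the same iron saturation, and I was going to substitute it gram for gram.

Try them side by side first, or your students could see growth in every well. If the tub is fragment-rich and the reagent is intact, you may need around 16 times as much reagent, and removing its iron is unlikely to close the gap. Certain fragments appear to inhibit yeasts much better than the whole protein. That estimate rests on few products, so check your own strain.

Run 2 and 100 μg of each on SDS-PAGE, looking for smaller bands in the heavy lanes, and confirm by MALDI-TOF. Keep some of each product untreated. Deplete some by dialysing for a day in pH 3 citrate and a day in water. Load the remainder with ferric nitrilotriacetate, using two irons per protein, and dialyse. Measure protein and iron afterwards, then determine all MICs together up to 1,024 μg/ml. Judge brands by their depleted portions and iron effects within each brand.

Also soften the worksheet's conclusion. Iron makes lactoferrin harder to digest, so reversal could reflect reduced peptide release as well as restored nutrition.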